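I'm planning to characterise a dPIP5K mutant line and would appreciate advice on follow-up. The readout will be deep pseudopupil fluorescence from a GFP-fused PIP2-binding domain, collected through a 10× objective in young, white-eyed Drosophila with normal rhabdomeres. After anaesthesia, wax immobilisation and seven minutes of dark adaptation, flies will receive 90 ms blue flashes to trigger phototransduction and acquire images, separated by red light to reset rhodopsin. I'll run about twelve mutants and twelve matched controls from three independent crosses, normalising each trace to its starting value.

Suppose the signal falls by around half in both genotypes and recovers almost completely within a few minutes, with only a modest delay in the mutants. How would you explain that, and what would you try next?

Let's follow the probe. Blue light activates PLC, PIP2 falls, and the probe leaves the rhabdomeres, dimming the pseudopupil. Resynthesis brings it back.

Could illumination alone draw that curve? Bleaching would have to remove half the signal in brief flashes and then reverse within minutes, which is implausible for GFP here. White eyes lack the migrating screening pigment, and red light resets metarhodopsin between images, so optical changes should be small and similar in both genotypes.

We might also wonder whether normalisation hides a smaller resting pool. It could, so we should compare raw starting intensities, allowing for probe expression. Even so, the return to each fly's baseline still shows replenishment.

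So we read this as real PIP2 turnover, with dPIP5K contributing to the recovery rate while other activity supplies the rest. The likeliest source is the related kinase Skittles, or residual dPIP5K if the allele isn't null. Next, we confirm protein loss, rescue the delay with wild-type versus kinase-dead dPIP5K, and knock down sktl in mutant eyes, late enough to preserve the rhabdomeres. Redundancy predicts much slower recovery. Repeated bright stimulation with electroretinograms would show whether the delay matters under load, and norpA flies, which should barely dim, would confirm PLC dependence.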